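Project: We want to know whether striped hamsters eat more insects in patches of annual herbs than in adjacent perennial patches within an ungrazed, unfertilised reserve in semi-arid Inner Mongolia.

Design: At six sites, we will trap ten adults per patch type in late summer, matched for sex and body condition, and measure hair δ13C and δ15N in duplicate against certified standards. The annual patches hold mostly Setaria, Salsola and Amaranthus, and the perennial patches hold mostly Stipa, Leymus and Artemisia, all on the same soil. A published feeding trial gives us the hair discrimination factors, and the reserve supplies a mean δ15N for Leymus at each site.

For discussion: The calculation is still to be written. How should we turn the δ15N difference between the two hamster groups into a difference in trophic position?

Our two patch types differ in more than lifespan. Setaria, Salsola and Amaranthus are essentially C4 plants, while Stipa, Leymus and Artemisia are C3, and the groups may also obtain nitrogen differently. Salsola and Amaranthus generally form few mycorrhizal associations and readily use nitrate, whereas the perennials rely more on fungal partners and recycle stored nitrogen. We should therefore allow for different plant δ15N on the same soil, and I would tentatively expect the annuals to be higher, although results on this C4 offset differ between labs.

The usual calculation divides the hair difference by the discrimination factor, which assumes a shared baseline. Subtracting the site's Leymus value from both groups doesn't help, because it simply cancels. With a trophic step of around 3‰, a plant difference of just 1.5‰ would look like half a trophic level, even if both groups ate the same amount of insects.

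Several other explanations are less troubling. The reserve is ungrazed and unfertilised, so livestock manure and fertiliser are unlikely sources, and matching body condition limits enrichment from fasting. Standards and duplicates cover analytical error. The feeding trial tells us the offset between diet and hair, but not where the diet started.

Hamsters can also cross between adjacent patches, so capture location may not identify their food. Here δ13C is useful, because it estimates how much of each animal's diet traces back to C4 plants, whether directly or through insects.

We should calculate a baseline for each hamster, which means collecting seeds and leaves of the main plants from both patch types at every site, as near the period of hair growth as we can. We would use discrimination-corrected hair δ13C to weight the local C3 and C4 δ15N values, allowing for their nitrogen contents. Trophic position is then one plus the difference between hair and baseline δ15N divided by the nitrogen discrimination factor, and we compare the groups within each of the six sites. I am confident that without those plant values we cannot attribute a hair difference to eating insects.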